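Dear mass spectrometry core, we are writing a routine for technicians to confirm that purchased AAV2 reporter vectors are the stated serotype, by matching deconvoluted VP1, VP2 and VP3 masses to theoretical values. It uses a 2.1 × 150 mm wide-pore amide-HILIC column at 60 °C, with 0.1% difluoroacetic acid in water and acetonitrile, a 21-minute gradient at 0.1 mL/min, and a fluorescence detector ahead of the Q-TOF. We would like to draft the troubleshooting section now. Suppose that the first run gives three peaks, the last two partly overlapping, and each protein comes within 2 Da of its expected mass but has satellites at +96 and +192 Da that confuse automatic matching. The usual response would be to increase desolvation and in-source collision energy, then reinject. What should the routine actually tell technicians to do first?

Let's identify the satellites before we change anything. Difluoroacetic acid weighs 96.0 Da, so +96 and +192 fit one and two molecules of our additive clinging to each protein. Sulfuric or phosphoric acid would give steps of about 98, and trifluoroacetic acid 114. A wrong serotype would shift the parent masses, and ours all match. Could the overlapping peaks be confusing the deconvolution? That would hardly produce the same ladder on all three proteins, including the resolved one.

We might be tempted to cut the acid. With very little, we would get fewer adducts but lose the ion pairing that helps separate these proteins, while much more would suppress ionization. Two peaks already overlap and we have enough signal for good masses, so we have little reason to give up resolution. Nor should we alter the column temperature, since these adducts have to be removed after the spray forms.

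That leaves the source. If it is too gentle, acid stays attached, and if it is too harsh, we strip water, break the backbone and lose intact signal. We have accurate intact masses carrying extra acid, with no fragments reported, which puts us on the gentle side. A flow of 0.1 mL/min is also well within what a standard source can dry, so there should be room to remove the adducts before we damage the proteins.

I am confident of the assignment and fairly confident that the usual remedy will be enough. We should tell technicians that these satellites are most likely difluoroacetic acid adducts, and that they should leave the chromatography alone, increase desolvation and in-source collision energy in modest steps, and reinject. They should stop at the lowest settings that allow automatic matching, stepping back if fragments appear or the intact signal falls.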